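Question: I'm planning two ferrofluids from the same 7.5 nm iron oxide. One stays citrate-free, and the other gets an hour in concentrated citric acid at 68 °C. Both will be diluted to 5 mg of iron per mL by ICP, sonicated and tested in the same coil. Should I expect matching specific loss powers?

Best answer: You're matching samples on a signal that ignores what form the material takes. Such signals overcount the working form wherever an idle one accompanies it. An antibody test for viral protein, for instance, can climb while release of virus particles plummets, probably because it also detects loose protein.

ICP likewise sees the dissolved iron and minute fragments that warm citric acid strips from cores. They scarcely heat, so expect the citrate sample to look worse, quite possibly twofold, even with equally capable particles.

Base each value on magnetic oxide mass. Run both finished fluids, frozen, to 5 T in a magnetometer, correct for water and holder, and extrapolate the linear tail to zero field. Divide that moment by the specific magnetization for each fluid's final core size, about 50 A·m²/kg if microscopy still shows 7–8 nm. Keep ICP for checking: the two methods should agree for the citrate-free fluid, taking the oxide as 70% iron.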